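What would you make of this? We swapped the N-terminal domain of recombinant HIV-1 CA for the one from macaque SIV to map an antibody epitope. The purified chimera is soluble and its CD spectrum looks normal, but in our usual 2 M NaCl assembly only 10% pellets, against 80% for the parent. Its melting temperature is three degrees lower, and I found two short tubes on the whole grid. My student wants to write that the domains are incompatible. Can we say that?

Not yet. You can say that the chimera assembles poorly under conditions optimised for HIV-1 CA. My guess is that the swap has weakened lattice contacts and raised the concentration needed for assembly. The N-terminal domain packs against the neighbouring subunit's C-terminal domain, so a partial mismatch is plausible, but the SIV domain may simply prefer other conditions. The CD and modest melting shift argue against gross misfolding, while two tubes hint at competence, provided they aren't carryover from the parent.

I would work through these in order:

1. Check the construct and intact mass. Mature assembly depends on a free N-terminal proline, so a retained methionine or tag remnant could explain this without changing the CD. Confirm that the junction hasn't gained or lost linker residues, since the two proteins are numbered differently.

2. Run a concentration series, which is the most informative quick experiment. Try 50, 100, 200 and 400 µM in 2 M NaCl at 37 °C, sampling at one hour and overnight. Include both parents, because if SIV CA also performs poorly, you have no need to invoke incompatibility. A higher plateau of soluble protein indicates a higher critical concentration, whereas catching up overnight indicates slower kinetics.

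3. Try other triggers. Replace the NaCl with 1 M potassium glutamate at pH 7.0, using 200 µM CA and 1 mM IP6. Macaque SIV is closely related to HIV-2, whose CA can fail in NaCl yet assemble readily in glutamate. That preference may not hold in every lab or extend to your chimera, so compare the two salts side by side, including both parents. Also try 50 mM MES at pH 6, no more than 100 mM NaCl and 1 to 4 mM IP6. Pre-spin the stocks and examine pellets by EM, since aggregates also sediment.

4. If both parents assemble and two independent chimera preparations remain poor, make the reciprocal swap or restore matching residues across the interdomain interface. Rescue by those substitutions would be good evidence for your student's interpretation.

For now, I would write: "The chimera was soluble and retained native-like secondary structure, but assembled inefficiently in 2 M NaCl (10% pelleted versus 80% for the parent)."

The epitope mapping can go ahead meanwhile. Compare binding to the unassembled proteins, unless the antibody specifically recognises the lattice.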